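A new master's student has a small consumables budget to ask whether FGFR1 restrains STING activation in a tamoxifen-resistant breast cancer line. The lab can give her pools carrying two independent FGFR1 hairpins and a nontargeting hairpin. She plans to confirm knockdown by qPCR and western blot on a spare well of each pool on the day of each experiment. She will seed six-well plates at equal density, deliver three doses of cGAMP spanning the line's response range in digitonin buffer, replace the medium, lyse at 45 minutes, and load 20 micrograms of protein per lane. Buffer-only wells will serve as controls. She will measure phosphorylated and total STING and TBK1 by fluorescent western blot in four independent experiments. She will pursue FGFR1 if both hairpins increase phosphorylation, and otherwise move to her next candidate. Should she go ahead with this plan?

The main way this comparison could mislead is if the knockdown pools responded differently to cGAMP for reasons unrelated to FGFR1 restraining STING. Hairpin expression and lentiviral selection can themselves disturb innate immune signaling, but the nontargeting pool shares that history, and buffer-only wells will reveal raised basal phosphorylation. An off-target effect is unlikely to be shared by two independent sequences, and loss of silencing with passage would be caught by the same-day checks.

Growth is a more plausible concern, because a tamoxifen-resistant line may depend on FGFR1, leaving fewer cells in the knockdown wells despite equal seeding. Equal protein loading and phospho-to-total ratios deal with the difference in material, and the total STING signal will show whether there is simply more protein available to activate. Digitonin largely bypasses cGAMP transporters, so altered import is an unlikely explanation too. Some effect of confluence or membrane composition on permeabilization remains possible, but nothing stated suggests a large one, and it would be cheaper to investigate after a positive result.

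A real effect could also be missed. Saturation is unlikely to hide it when three doses span the response range, and 45 minutes is a reasonable time to see STING and TBK1 phosphorylation before extensive STING degradation. A single time point could overlook a change confined to signal shutoff, and four experiments may not resolve a small increase. Those are acceptable limits when the purpose is to decide which candidate deserves a small budget.

She should go ahead as planned. Agreement between both hairpins would justify pursuing FGFR1, while no consistent increase despite confirmed knockdown would be a sound reason to move to the next candidate.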